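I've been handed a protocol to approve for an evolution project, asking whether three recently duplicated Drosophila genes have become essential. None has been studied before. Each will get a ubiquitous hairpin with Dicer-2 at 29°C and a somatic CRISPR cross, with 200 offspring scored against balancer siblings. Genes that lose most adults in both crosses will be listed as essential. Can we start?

Both entries in each row of our table will come from the same blunt measurement. Wherever two checks lean on one fallible step, passing both is less reassuring than it feels. I think of mouse sections in which two antibodies miss a protein that extracts show to be present. Its shape possibly conceals it, and neither stain works without access.

For us, the fallible step is reading missing adults as lost gene function. A hairpin and a guide can have entirely different side effects and still both remove flies from the count, and boosted RNAi raises that risk. Our list would err towards essentiality, suggesting that new genes become indispensable faster than they do.

I can't approve the listing rule, since RNAi and somatic CRISPR can both lose adults to the food, mimicking developmental lethality, when nulls are healthy. Each hit needs two independent, sequenced germline deletions, tested as trans-heterozygotes at 29°C, with vials inverted so that immobile adults aren't lost. Until then it is "unconfirmed". Where nulls survive, we'll repeat each treatment in null and wild-type backgrounds, because a compensating gene should protect the nulls, and deaths without a functional target would expose an artifact.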